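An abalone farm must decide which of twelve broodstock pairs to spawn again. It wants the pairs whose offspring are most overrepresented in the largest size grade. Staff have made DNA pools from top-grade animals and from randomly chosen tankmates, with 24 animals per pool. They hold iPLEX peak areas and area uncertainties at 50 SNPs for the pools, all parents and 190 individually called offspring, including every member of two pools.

**Question 1. What should be done with the areas before any pairs are ranked?**

Subtract their uncertainties. An allele that is missing from a sample often gets a small area anyway, so raw ratios spread homozygotes toward heterozygotes and blur the references used to read the pools. Subtraction can remove much of that spread with little effect on heterozygotes.

For all samples, take x = area_A − uncertainty_A and y = area_B − uncertainty_B. Treat x + y below about 3 as missing, adjusting this threshold after viewing uncalled assays and retaining adequately strong ones. Replace remaining negatives with zero, and compute p = atan2(y, x) / (π/2) in radians. At each SNP, estimate every genotype's mean and standard deviation from all called animals.

**Question 2. Suppose a SNP's genotype means are 0.04, 0.42 and 0.78, and a pool reads 0.69. What is its frequency, and how does that lead to a ranking?**

The three means represent frequencies of 0, 0.5 and 1, so interpolation gives 0.5 + 0.5 × (0.69 − 0.42) / (0.78 − 0.42) = 0.875. Readings beyond the outer means are clamped. A heterozygote-only correction would make even a pure BB pool appear to contain A.

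Obtain each parent's genotype probabilities by normalising the three normal densities at its p, then average P(BB) + P(AB)/2 within pairs. Regress pool frequencies on these averages by nonnegative least squares, weighting SNPs by the squared Welch t-statistic between the clusters flanking the pool's p. Rescale contributions to total one, and compare each family's top-grade share with its share of the random pools.

**Question 3. What should be checked before retiring a pair?**

Plot sqrt(x² + y²) against p before and after subtraction to confirm tighter homozygotes. A gain in downstream accuracy has not been established, so compare frequencies in the two known pools with their members' genotypes, watching for erased rare alleles. Fifty SNPs resolve twelve families only roughly, so small differences should not decide a pair's future.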